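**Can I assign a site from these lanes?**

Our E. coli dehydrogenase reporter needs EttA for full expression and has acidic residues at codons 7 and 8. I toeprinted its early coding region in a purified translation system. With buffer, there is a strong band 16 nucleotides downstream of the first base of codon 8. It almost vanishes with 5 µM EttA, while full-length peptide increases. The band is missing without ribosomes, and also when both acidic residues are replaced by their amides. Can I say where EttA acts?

**Best answer**

A band like yours arises when a ribosome stays at one position on the mRNA long enough to block reverse transcriptase. The cDNA ends about 15–16 nucleotides downstream of the P-site codon. If a factor gets that ribosome moving, the band fades.

This readout can fail at early acidic motifs, because the nascent peptide may destabilise the ribosome and leave nothing to block the enzyme. When the buffer lane has no motif-specific band, it is worth adding ATPase-deficient EttA-EQ2 to capture the complex. Your buffer lane already has a strong one, so you do not need the mutant.

Read the gel in the usual way. Confirm the distance against your sequencing ladder, place the P site at about codon 8, and report a stable stall that EttA rescues. Your controls show that the band requires both ribosomes and the acidic pair.

Before naming the responsible residue, change codons 7 and 8 separately in your reporter, since the residue in the P site need not be the one causing the stall.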